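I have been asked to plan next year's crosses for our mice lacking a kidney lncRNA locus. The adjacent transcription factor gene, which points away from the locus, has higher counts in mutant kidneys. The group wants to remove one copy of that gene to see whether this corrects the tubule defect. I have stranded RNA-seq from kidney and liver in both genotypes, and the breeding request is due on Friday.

The cross assumes that the extra counts are functional mRNA, so I need to settle that first. The deletion removed any termination signals on both strands. If an unannotated antisense promoter survived, its RNA could now run into the transcription factor gene and raise its counts without yielding protein. Pointing away from the locus would not protect it.

I will plot uniquely mapped kidney coverage by strand through both flanking genes, in both genotypes, scaled to show weak signal. In wild type, I am looking for RNAs that start outside the deleted segment and end inside it. In mutants, I will follow them beyond the junction and see whether they fade before the neighbor. Reads per kilobase per million mapped reads will tell me whether an extension could plausibly supply the gain, and strand-specific RT-PCR will test continuity. If that promoter is silent in liver, the extension should be missing there.

If an extension reaches the gene, I will propose measuring protein and restoring a terminator before we breed. If good coverage shows none, the cross has a firmer basis.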